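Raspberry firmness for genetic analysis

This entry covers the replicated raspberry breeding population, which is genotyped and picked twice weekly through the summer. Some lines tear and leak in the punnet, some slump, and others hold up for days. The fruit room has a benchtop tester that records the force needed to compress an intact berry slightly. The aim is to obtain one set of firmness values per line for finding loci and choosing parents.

The usual approach is to record compression force alone, but an objective number can still carry little genetic information. In strawberry, separate hand scores for skin and flesh can capture much more, perhaps because compression mixes both tissues with size and turgor. That evidence is limited, the explanation is untested, and raspberry may differ, so step 6 is essential.

1. Train all assessors together on two scales from 1 to 9. Use a thumb rub for skin (very fragile to very strong) and a gentle squeeze for flesh (very soft to very firm). Keep the scores separate, because a locus could strengthen one tissue and weaken the other.

2. Assess equally ripe fruit on the day of picking to limit differences in softening. Start with three berries per plot in five replicates, an amount borrowed from strawberry.

3. Take compression readings first, as a secondary trait, because handling softens fruit. Then log both scores, assessor and picking date for each berry.

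4. Fit each trait as score = genotype + picking date + assessor + error, with genotype fixed and date and assessor random. Test the random terms and block by likelihood ratio, since date can absorb block effects. Keep the adjusted genotype means, weighted by replication.

5. Refit with genotype random and calculate H² = Vg/(Vg + Ve/r) from the genotypic variance, residual variance and number of replicates. Also correlate genomic predictions with held-out means over about 100 random 80:20 splits. These show how useful each measurement is for genetics.

6. Keep both scores as primary traits unless the tester does at least as well on both checks. Correlation between methods cannot establish that. Fingers may struggle if all lines are firm, and a destructive penetrometer is worth testing separately.

7. If many loci contribute, choose parents by genomic prediction, because any single marker will explain little.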